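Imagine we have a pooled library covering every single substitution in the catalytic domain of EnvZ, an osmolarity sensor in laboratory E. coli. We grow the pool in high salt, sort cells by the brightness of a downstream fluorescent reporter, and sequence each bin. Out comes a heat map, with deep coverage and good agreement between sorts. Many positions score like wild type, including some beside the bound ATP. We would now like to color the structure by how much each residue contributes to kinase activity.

Purify variants from those normal-scoring positions and measure their autophosphorylation before you color anything as unimportant. The sorter sees the end of a pathway, and a kinase with much of its activity gone may still put a cell in the brightest bin. Deeper sequencing cannot recover a difference that never reached the fluorescence.

So take equal amounts of each chosen variant, wild type, and a control with its phosphoaccepting histidine changed to alanine. Add [γ-32P]ATP and sample early, while wild-type labeling still rises linearly. Run an SDS gel, read label by autoradiography, and read protein with Coomassie. Do three runs or more. Your activity score is the slope of background-corrected label per protein over time, divided by wild type's slope.

A variant convincingly below your threshold marks an important residue, however bright its cells were. You might start at half, provided that lies outside wild-type variation. And the bright variants you never purified? Color them gray, for undetermined. A few handpicked proteins cannot give you an error rate for the library.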